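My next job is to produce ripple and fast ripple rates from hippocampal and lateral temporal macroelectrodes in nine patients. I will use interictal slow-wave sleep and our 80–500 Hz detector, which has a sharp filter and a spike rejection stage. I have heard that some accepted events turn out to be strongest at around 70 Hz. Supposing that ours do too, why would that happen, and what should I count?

I should expect it. Across mesial temporal and neocortical recordings like these, around a fifth of accepted events have their unfiltered maximum under 80 Hz, although individual patients may differ. Sharp filtering and spike rejection don't prevent it.

The reason is unsettled. A gamma burst might have a spectrum wide enough to reach the passband. Or a real ripple might trip the detector while stronger, slower activity dominates the spectrum. On either account, I can't read frequency off the fact of detection, so I need to measure it.

First, I'll cut one unfiltered second around each event, compute the Stockwell transform, and take the power spectrum where the filtered trace's Hilbert envelope is highest.

Next, I'll look for the peak over 60–500 Hz. This is the essential choice, since a search from 80 Hz could never return 70. The floor avoids 50 Hz hum, but any recording made on 60 Hz mains needs its line noise handled first. A peak right at the floor may really lie lower.

Then I'll locate the trough between 40 Hz and the peak, plus the nearest local maximum below the trough. Across the envelope's half-maximum width, trough power must stay under 0.8 times peak power, and peak power over 0.5 times that lower maximum. This removes spikes without a trough, though slow oscillations still pass. I'll also discard events peaking above 500 Hz, because sharp artifacts can have troughs.

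Before labeling, I'll inspect about 50 accepted events per patient. To confirm a slower oscillation, I want several regular raw cycles longer than 12.5 ms, a low peak that withstands correction against nearby baseline, and no distinct peak above 80 Hz.

For locating seizure onset I can still pool everything, as a gain from splitting is unproven. For the rate tables, patients with almost no low peaks will keep the usual labels. For the others, I'll start by giving confirmed slow events their own gamma column.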